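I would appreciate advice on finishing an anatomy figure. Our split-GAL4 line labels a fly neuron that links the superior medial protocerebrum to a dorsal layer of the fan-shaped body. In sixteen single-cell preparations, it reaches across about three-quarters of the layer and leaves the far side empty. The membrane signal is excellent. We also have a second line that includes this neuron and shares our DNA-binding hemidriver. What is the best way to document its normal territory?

First establish that the far side is also empty in flies without your driver. Split-GAL4 labeling can apparently come with stunted arbors, and a stunted cell can stain beautifully in all sixteen preparations. This is poorly documented and may not affect your line, but you can test it.

1. Plot arbor width divided by layer width, marking endpoints against a neuropil stain. Be wary of scattered endpoints that follow no boundary.

2. Retrieve your multicell preparations and compare the known types in them with those types in other lines. Several that are short only in yours would implicate it.

3. Image the target with the same reporter and protocol in another line. Your second line helps, but its shared hemidriver could carry the same problem, so prefer one sharing neither half, or use electron microscopy from another genotype. Recognize the cell by its soma, tract and protocerebral arbor.

Draw three-quarters coverage if the independent source agrees, and full coverage if it shows that. Lacking confirmation, label the territory as line-specific and possibly too small. Give both cell and line counts in the legend.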